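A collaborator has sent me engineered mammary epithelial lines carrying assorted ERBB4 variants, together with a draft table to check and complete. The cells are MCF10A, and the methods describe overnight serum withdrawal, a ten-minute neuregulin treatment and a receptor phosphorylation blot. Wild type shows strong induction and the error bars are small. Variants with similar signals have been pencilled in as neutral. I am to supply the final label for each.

A variant's extra activity can stay hidden in an acute stimulation and become visible only after days of deprivation. Strong induction tells me that the ligand worked, but it doesn't show that this assay distinguishes activating receptors. I'll replace "neutral" with "undetermined: comparable to wild type after acute stimulation; prolonged deprivation not tested".

To resolve those entries, I must blot under growth-assay conditions. I'll start sparse, low-passage cultures, adding wild-type, vector and activating S303F controls. A day later I'll wash out EGF, leaving 10% serum and the other supplements in the medium. Each line then gets eight days with or without 50 ng/mL neuregulin-1β, on identical feeds.

My readout will be phospho-ERBB4 over total ERBB4, divided by the same quantity for wild type treated alike. I'll list total receptor separately in case it shifts. A reproducible increase earns "activating". Negatives count only when S303F exceeds wild type, and even those need another cell model.

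The eight-day figure rests on little evidence, so if my controls separate poorly, I'll compare them across a time course.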